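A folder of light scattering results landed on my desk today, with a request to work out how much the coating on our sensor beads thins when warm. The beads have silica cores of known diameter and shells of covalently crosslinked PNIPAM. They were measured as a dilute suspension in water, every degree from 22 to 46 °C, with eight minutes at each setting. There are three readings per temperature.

These numbers come from fluctuations in scattered light as the beads diffuse, which the software converts to hydrodynamic diameters. As the shell warms and expels water, the reported diameter falls.

Does the heating schedule matter here? It would with uncrosslinked PNIPAM, where chains can regroup into particles whose hot size depends on the speed through the transition. For those I would need a fast cold-to-hot jump at a recorded rate. But these shells are covalent networks, which stay intact and generally reach an equilibrium thickness at each temperature. Small steps with long holds suit them, so I'll use the files as they are.

I'll check the fit quality, average each set of three readings, and calculate shell thickness as (bead diameter − core diameter)/2. The thinning is the thickness at 22 °C minus that at 46 °C, which I'll also express as a percentage of the cold thickness. I'll send back the full curve with the replicate spread and mark its steepest point as the transition.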